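To a biomaterials chemist, growing longer protective chains on an implant sounds like extra insurance. Such a coating can actually attract more scar tissue than a bare surface, probably through roughness, whereas a few smooth nanometres can keep it away.

Biochemists meet a similar reversal when breaking bacteria with ultrasound. Too much energy gives an extract that is worse at making protein, perhaps because it carries more contaminants. Both treatments have a best intensity, so poor performance can mean too much.

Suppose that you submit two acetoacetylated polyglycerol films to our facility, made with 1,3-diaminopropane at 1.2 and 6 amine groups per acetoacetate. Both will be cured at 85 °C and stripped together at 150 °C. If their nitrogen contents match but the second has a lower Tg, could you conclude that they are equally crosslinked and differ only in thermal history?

You could not. The second film corresponds to the overgrown coating and the overtreated extract. A lower Tg is expected at that feed, and blaming thermal history would send you adjusting the oven instead of the recipe.

Excess diaminopropane, once bound at one end, probably folds back into a six-membered aminal. It survives stripping and contributes nitrogen but no crosslink. Request swelling or rubbery modulus, which should reveal a looser network if this explanation holds, and look for infrared bands near 1739 and 1238 cm⁻¹. For the highest Tg, keep future feeds around 1.0–1.2.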